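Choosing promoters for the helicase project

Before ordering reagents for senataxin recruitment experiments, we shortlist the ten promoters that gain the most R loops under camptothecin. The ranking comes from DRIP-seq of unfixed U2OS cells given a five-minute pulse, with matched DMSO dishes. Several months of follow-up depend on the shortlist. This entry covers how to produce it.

DRIP peaks come from hybrids that outlast extraction. Adding SDS while Top1 is trapped leaves permanent nicks, which apparently release neighboring hybrids, so strong responders can rank low.

1. Rinse off the drug with PBS so trapping stops.
2. Give all dishes 15 minutes in drug-free medium at 37°C, because Top1 needs time to rejoin DNA.
3. Only then add SDS/proteinase K, and rank by spike-in-normalized gain over DMSO.
4. Before ordering, check several active promoters with and without recovery, since support for this interval is limited.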